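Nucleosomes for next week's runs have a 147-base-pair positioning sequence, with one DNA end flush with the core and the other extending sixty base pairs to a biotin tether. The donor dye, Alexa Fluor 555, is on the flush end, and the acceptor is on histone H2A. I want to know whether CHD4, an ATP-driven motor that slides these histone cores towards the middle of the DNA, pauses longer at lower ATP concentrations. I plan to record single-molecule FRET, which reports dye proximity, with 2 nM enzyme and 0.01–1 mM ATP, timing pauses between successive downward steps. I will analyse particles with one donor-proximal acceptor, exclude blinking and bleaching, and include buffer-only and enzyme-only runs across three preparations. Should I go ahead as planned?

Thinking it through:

The first thing I need to settle is whether sliding will actually lower the signal. CHD4 should move the core towards the sixty-base-pair linker, pushing the flush end outwards and carrying the donor away from the nearby H2A acceptor. Each base pair adds about 0.34 nm of DNA, so five to ten add roughly 2–3 nm. With a Förster radius around 5–6 nm, that should give clear drops before the signal bottoms out. Only the early pauses will be visible, but those are enough for this comparison.

Could something other than sliding produce the steps? Enzyme binding might lift the DNA end or change the donor's brightness, and the end can also unwrap spontaneously. Those effects need no ATP, so the enzyme-only and buffer-only runs would reveal them. Spontaneous unwrapping is also brief and reversible, unlike a sustained staircase. Two acceptors bleaching in turn could imitate stepping, but selecting single-acceptor particles and excluding bleaching deals with that.

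Might the pauses instead reflect waiting for another enzyme at 2 nM? The wait for the first binding event falls before the first step, so it is not counted. If the motor sometimes leaves between steps, rebinding would add time, but at fixed enzyme concentration that wait should be broadly similar across conditions. Slower ATP binding would still lengthen the pauses on top of it.

Is the ATP range wide enough to show that? For simple saturation kinetics, the ATP-dependent wait scales as one plus the half-saturating concentration divided by the ATP concentration. Taking 0.1 mM as an illustration gives factors of 11 and 1.1 at the two extremes, a tenfold difference. Even half-saturation at 0.01 mM would give about twofold. Bleaching would trim the longest pauses and shrink the contrast, but is unlikely to erase it.

I am reasonably sure that this design can show whether CHD4 pauses longer at lower ATP, so run it next week as planned.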